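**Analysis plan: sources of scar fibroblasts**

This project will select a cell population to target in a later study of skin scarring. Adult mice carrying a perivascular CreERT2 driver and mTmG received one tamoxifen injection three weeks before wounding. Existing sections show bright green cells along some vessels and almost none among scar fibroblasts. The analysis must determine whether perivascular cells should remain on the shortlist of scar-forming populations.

No candidate will be dropped on mTmG evidence alone. Following one pulse, Rosa26 reporters can differ over tenfold in recombination, so bright vessels can coexist with unmarked descendants.

**Primary comparison.** We will cross driver heterozygotes to R26R-EYFP/mTmG mice and treat littermates identically. Flow cytometry will give labeled cells per live cell, with between-reporter ratios calculated within several litters. The ranking is unknown for this driver. If available, dual-reporter mice will provide confirmation by spectral cytometry.

**Fate assessment.** Thick sections from single-reporter wounds will be stained with anti-GFP, which binds both proteins, and searched by confocal for sparse clusters. We will compare labeled fibroblast-marker-positive cells divided by all labeled cells. New fates will require independent markers, verified driver expression at induction, and wounded tamoxifen-free controls.

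**Decision.** Validated fibroblast labeling with either reporter will keep the candidate listed. The labeled fraction of scar fibroblasts will be reported as a minimum, without ratio-based correction. We will lower the candidate's priority only if a reporter that efficiently marks perivascular cells also leaves scar fibroblasts essentially unlabeled.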